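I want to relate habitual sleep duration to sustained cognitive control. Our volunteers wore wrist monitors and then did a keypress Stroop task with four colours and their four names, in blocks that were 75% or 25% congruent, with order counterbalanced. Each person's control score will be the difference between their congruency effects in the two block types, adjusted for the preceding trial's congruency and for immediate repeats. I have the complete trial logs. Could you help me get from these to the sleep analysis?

A quick correlation could credit sleep with an effect on control when your score mainly measures memory. Each word retrieves the response from its last appearance, even several trials back, and speeds responding if that response is needed again. Your adjustments miss most of this.

With k colours and congruent proportion p, responses match with probability p on congruent trials and (1 − p)/(k − 1) on incongruent ones. That gap is two thirds in your 75% blocks and zero in the others, so the unadjusted score contains about two thirds of a person's matching benefit. Validate the score first.

1. In the unfiltered logs, locate each word's latest earlier appearance within person and block, at any lag and in any colour.
2. Set `match` to +0.5 if the response then is the one required now, and −0.5 otherwise.
3. Code current, previous-trial and last-appearance congruency as ±0.5 (`cong`, `prev_cong`, `last_cong`).
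4. Remove each word's first appearance per block, and trials with an error at any of those three points.
5. If block position moderates the congruency-by-block interaction, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. On identical trials, separately add `cong * prev_cong`, `match` and `cong * last_cong`, recording the interaction and its confidence interval.
7. Fit the last two additions together, then drop each and compare fit. They overlap and cannot be fully separated.

Findings differ between laboratories, so check whether `match` really lowers your interaction by about two thirds of the matching benefit.

If the interaction disappears, retrieval suffices to explain it, and you should not label the score control. Any remainder could reflect control or learned word-response contingencies. Finally, fit `cong * block_type * sleep` alongside `match * sleep`, with corresponding participant slopes, to see which component varies with sleep.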